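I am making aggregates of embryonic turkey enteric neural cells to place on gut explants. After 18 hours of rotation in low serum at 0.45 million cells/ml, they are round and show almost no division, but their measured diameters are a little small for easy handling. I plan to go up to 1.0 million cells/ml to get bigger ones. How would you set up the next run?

Keep your present density, because raising it will probably give smaller aggregates, with their number rising faster than your cell input. Quail cells behave this way above roughly 0.5 million cells/ml, despite colliding more often. The evidence is narrow and may not transfer to turkey, so split one preparation between both densities, match time and rotation, and measure at least 50 aggregates from each at 20×, tallying tiny clusters too. For bigger pieces, try rotating an extra tube for 48 hours or starting with a neuron-enriched, NCAM-high fraction.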